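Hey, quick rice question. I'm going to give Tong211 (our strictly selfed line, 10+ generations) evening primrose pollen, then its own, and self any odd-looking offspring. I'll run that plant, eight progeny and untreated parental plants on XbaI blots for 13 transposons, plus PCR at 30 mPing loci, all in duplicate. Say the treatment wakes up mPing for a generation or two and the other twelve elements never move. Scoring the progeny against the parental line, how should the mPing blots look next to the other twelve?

Each band reports the length of an XbaI fragment containing sequence that matches the probe. Because mPing moves by cut and paste, excision can remove a parental band and reinsertion can add one elsewhere. An element that stays put in unchanged surroundings gives the same pattern in every plant.

Segregation of insertions already heterozygous in the stock could also produce gains and losses. However, ten generations of selfing leave only about a thousandth of the starting heterozygosity, far too little to explain several changes among some tens of mPing copies. Such variation should also appear among the untreated plants. Stray rice pollen could introduce new bands too, but a different cultivar would probably alter several of the other twelve patterns as well.

Partial digestion or altered methylation could shift bands without transposition. The XbaI site, TCTAGA, contains no CG or CHG, where most plant methylation lies, and poor digestion would affect several probes. With no mobilisation at all, the expected result is therefore thirteen uniform patterns.

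Under the stated assumption, the mPing blots should show new bands and some missing parental bands, while the other twelve match the parental line. Some changes will be shared with the selected plant and segregate among its progeny, and later events may be unique to one individual. An excision from only one homologue leaves a weaker band, so complete losses may first appear after selfing. PCR should support excisions at the assayed loci by giving empty-site products about 430 bp shorter.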